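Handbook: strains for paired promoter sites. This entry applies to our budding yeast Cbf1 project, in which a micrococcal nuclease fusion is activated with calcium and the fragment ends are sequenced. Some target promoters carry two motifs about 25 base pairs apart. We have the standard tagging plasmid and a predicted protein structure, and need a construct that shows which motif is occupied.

The nuclease swings from the tagged terminus, whose position and flexibility appear to govern cutting more than linker length does.

1. Keep the full 33-residue linker, including triple FLAG, because those residues supply reach.
2. Inspect both termini. Shortening may change little after a floppy tail, and may abolish cleavage where a domain holds the terminus away from DNA.
3. To alter the pattern, try tagging the opposite end, which moves the anchor.
4. Test any short linker beside the long one on a calcium digestion gel, because the evidence covers few proteins.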